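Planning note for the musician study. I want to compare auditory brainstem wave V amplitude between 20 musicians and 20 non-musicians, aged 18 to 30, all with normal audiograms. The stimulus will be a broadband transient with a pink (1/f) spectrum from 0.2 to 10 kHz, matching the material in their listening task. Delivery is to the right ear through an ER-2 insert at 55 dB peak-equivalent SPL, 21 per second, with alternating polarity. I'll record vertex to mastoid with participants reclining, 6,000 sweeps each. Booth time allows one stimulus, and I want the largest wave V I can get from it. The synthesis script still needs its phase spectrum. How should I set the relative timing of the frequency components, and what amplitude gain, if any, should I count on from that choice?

Starting all the components together gives the sharpest sound, but the cochlea then delays the low frequencies by several milliseconds, so their neural responses sum poorly. The usual remedy is a rising chirp, and I need to see whether anything here defeats it.

At synthesis, changing phase leaves the pink magnitude spectrum intact. Pink weighting puts equal power in each octave, giving more weight than a white click does to the slower apical regions, so there is plenty of delay to compensate. At calibration, a chirp has a lower crest factor, so holding 55 dB peak-equivalent SPL gives it more energy than the aligned transient. That helps me, although part of any gain will then reflect energy as well as synchrony. The ER-2 is reasonably flat across this band, and its tube adds essentially a common delay.

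In the cochlea, chirps can lose their advantage at high levels, when excitation spreads and the early low frequencies disturb the base. My level is low, so that objection falls away. The middle ear and higher thresholds will make the lowest components contribute little, which limits the gain without reversing it. Normal audiograms make standard delays reasonable for both groups.

At 21 per second I have about 48 ms per sweep, ample for a chirp of roughly 10 ms and its response. Alternating polarity cancels artefact and the cochlear microphonic while preserving wave V. The last place I could lose it is the recording filter, because a low-level wave V is broad.

I'll use a rising chirp, with group delay set to offset a standard human cochlear delay function for low levels, so that 0.2 kHz leads 10 kHz by roughly 10 ms, and I'll keep the recording high-pass near 30 Hz. I'll plan on about 1.5 times the amplitude from the aligned pink transient, a typical chirp benefit, with twofold plausible. I'm confident of a gain, but only moderately sure of its size.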